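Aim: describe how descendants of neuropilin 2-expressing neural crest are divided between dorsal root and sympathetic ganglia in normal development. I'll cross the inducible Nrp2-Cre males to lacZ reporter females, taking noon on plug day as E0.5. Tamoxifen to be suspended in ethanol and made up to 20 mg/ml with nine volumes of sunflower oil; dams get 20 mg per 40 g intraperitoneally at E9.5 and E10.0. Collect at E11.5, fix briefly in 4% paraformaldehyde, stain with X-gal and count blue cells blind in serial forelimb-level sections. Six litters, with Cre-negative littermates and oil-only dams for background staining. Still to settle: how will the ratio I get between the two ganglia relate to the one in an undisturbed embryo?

The ratio can only represent normal development if the embryos grow normally after induction, so the dose needs checking first. Tamoxifen acts on oestrogen receptors and can disrupt the decidua and placenta, causing bleeding, growth delay and resorption. At the usual mid-gestation doses of roughly 1 to 4 mg per dam, a two-day experiment is generally workable.

My 20 mg per 40 g is 500 mg/kg per injection, or 1 g/kg within twelve hours. Each injection is about five to twenty times the usual amount. It also means 1 ml intraperitoneally, including 0.1 ml of ethanol, which is roughly 2 g/kg and an additional insult. I should expect sick dams and extensive embryo death or delay by E11.5.

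Survivors would not provide a safe comparison. Sympathetic ganglia are populated mainly by early, ventrally migrating crest, while later cells stop in the dorsal root ganglia. Delayed development or cell death could therefore affect the two unequally, in a direction I cannot predict. Cre-negative littermates would share the toxicity, and oil-only embryos would have almost no labelled cells from which to calculate a ratio. Blind counting and six litters would not remove this bias.

I should check whether 20 mg was copied from the stock concentration, then pilot about 2 mg per 40 g, which is 0.1 ml of the same stock. I will compare resorptions, somite counts and ganglion sizes with vehicle-treated litters, and confirm that there are enough blue cells to count.

As written, the experiment will probably yield few usable embryos, and any ratio cannot be taken as that of an undisturbed embryo. The dose must come down about tenfold before I start.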